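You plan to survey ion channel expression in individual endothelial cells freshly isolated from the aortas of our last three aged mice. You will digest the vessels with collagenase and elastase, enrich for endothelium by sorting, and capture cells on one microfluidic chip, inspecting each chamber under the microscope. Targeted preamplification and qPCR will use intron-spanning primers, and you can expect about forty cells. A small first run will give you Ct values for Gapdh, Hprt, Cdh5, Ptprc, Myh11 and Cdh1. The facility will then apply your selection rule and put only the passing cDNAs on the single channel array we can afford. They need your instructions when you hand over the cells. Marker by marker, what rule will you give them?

About forty cells will come from the last three aged mice, and the facility will apply my rule literally. The conventional instruction would require Gapdh, Hprt and Cdh5, and reject anything with detectable Ptprc, Myh11 or Cdh1.

If that left only a handful of cells after a good isolation, the likeliest cause would be treating every marker as simply present or absent. Genomic DNA is an unlikely culprit with intron-spanning primers, and microscopy should remove empty chambers and obvious doublets. Gapdh and Cdh5 are abundant enough that requiring them should cost few healthy endothelial cells.

Hprt is different. Its transcripts are scarce, so a sound cell can lack a signal through bursty expression or loss during reverse transcription. Requiring it would discard usable cells and favour the largest.

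Myh11 could also reject good cells. Elastase opens up the muscular media, releasing RNA and fragments that can accompany endothelial cells through sorting, and preamplification makes such traces detectable. That seems quite plausible in an aortic digest. However, I cannot ignore Myh11, because substantial muscle material would contribute misleading calcium and potassium channel transcripts. Its level relative to Cdh5 is therefore the useful measure. Leukocyte and epithelial material should be much scarcer, so strict exclusion for those markers ought to cost little.

I will tell the facility to consider only chambers holding one intact cell, and to count a signal as detected when it gives a proper amplification curve within their usual Ct limit. Gapdh must be detected. Hprt is recorded but never excludes a cell. Cdh5 must be detected. Ptprc must be undetected, and so must Cdh1. Myh11 passes if it is undetected or its Ct is at least five cycles later than that of Cdh5, roughly thirtyfold lower at similar efficiencies. As a precaution, they should send me the Ct table before loading if fewer than twenty cells pass. Afterwards, I will check whether any channel tracks residual Myh11 before calling it endothelial. I am fairly confident in the form of this rule, although the five-cycle margin is a judgement.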